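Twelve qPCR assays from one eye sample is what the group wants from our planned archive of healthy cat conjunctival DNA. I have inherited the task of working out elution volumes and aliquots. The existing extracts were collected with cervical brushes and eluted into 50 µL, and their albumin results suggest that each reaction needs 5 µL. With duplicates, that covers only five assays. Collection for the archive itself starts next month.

Most people would first brush more firmly, or elute into a larger volume. But extra buffer mostly dilutes the same DNA, and harder scraping does nothing for cells that the head never touches or never releases. Abrasiveness tells me little about what ends up in the tube.

The bigger gain should come from a small, soft flocked swab, which yields something like five times the host DNA of a cervical brush from healthy cat conjunctiva, even with the animal anaesthetised. If that carries over, 1 µL could replace 5 µL, and my 24 reactions would use 24 µL of the 50.

That factor is not established across kits, so I must measure it before fixing aliquots. I will allocate swab and brush randomly to opposite eyes of infection-free cats without inflammation, extract them identically and assay albumin in duplicate. Averaging the within-cat differences, brush Ct minus swab Ct, gives a gain of (1 + E)^(average), where E is our standard-curve efficiency. I will size aliquots for the weaker swab extracts, and I will not assume that microbial targets rise by the same factor.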